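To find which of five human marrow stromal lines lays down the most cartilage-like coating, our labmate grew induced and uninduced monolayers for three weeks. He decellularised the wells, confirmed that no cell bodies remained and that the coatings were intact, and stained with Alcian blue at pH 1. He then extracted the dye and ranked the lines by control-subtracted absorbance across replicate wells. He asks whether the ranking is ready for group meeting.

Extracted Alcian blue pools dye from inside cells with dye from the matrix around them. In intact monolayers, this can make a line with stained cells and little matrix look productive, so one normally locates the blue before measuring it. These wells, however, had their cells removed before staining. What remained to bind the dye was deposited material, which is what he wants to compare. His absorbance ranking is appropriate, and he can present it as it stands, with differences inside replicate scatter shown as ties.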